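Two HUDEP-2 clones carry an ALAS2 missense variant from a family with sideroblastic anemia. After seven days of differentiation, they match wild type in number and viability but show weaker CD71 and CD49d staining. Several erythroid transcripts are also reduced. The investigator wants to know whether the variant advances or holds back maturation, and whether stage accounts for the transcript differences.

Let morphology decide the direction, and check it by metabolic rescue. The reason follows from writing each marker's signal as a sum:

Observed signal = normal signal for that stage + shift caused by the perturbation.

Ordinary gating assumes that the shift is zero. A younger cell has a larger first term, but a sufficiently negative shift makes it read as older. Disturbed heme and iron metabolism may shift CD71 and CD49d together, so the second marker adds another unknown. Replicates repeat the bias, and viability need not reveal it.

You therefore need another measure of stage. On blinded May-Grünwald-Giemsa cytospins, count proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts, and compare their proportions. Rely on nuclear condensation and size, because poor hemoglobinization changes cytoplasmic color. Heme and globin levels cannot substitute, since the defect lowers them regardless of stage.

Next, assess loading with Prussian blue and a labile iron probe, with and without 100 µM sodium ferrous citrate. A ring sideroblast has at least five granules around at least one-third of the nuclear circumference. Normal transferrin receptor mRNA does not rule loading out.

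If heme shortage holds the cells back, supplying the product of ALAS2 should release them. Differentiate with 1 mM 5-aminolevulinic acid and restage, looking for more heme, more late forms and fewer rings.

The equation also shows that equal fluorescence need not mean equal stage, so sorting cannot provide the transcript control. Harvest wild type earlier, perhaps on day five, and confirm that it looks no more mature than the day-seven clones. A deficit that persists is unlikely to reflect delay alone. Repeat this comparison for each assay.

Report impaired maturation only if your slides show it, and disclose any conflict with flow. Evidence for the reversal is narrow, iron is an unproven cause, and no correction factor exists. Morphology is also imperfect, and claims about speed require a time course.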